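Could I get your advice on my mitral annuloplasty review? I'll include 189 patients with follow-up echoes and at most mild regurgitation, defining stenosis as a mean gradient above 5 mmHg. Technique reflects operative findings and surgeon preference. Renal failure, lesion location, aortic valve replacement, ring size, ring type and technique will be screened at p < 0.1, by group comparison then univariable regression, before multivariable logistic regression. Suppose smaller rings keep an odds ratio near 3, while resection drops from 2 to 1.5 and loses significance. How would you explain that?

The first thing I would ask is how much resection overlaps with your other predictors. Lesion location guides technique, and surgeons have favourite combinations of technique and ring, so the model could struggle to separate them. However, correlations of 0.3 to 0.5 inflate standard errors by only about 5 to 15%, and doubling them takes a correlation near 0.87. That would require technique to be almost dictated by the other variables, which is unlikely when surgeons differ and each technique spans several ring sizes. A steady ring estimate is also reassuring, and cross-tabulations and variance inflation factors will confirm this quickly.

The number of events is the tighter limit. If roughly 20 to 25% of patients exceed 5 mmHg, you have about 40 to 45 cases, giving a standard error near 0.35 for resection's log odds ratio. An odds ratio of 2 then has an interval of roughly 1.0 to 4.0, so it was barely significant to begin with. At 1.5, with a slightly larger error, the interval is roughly 0.7 to 3.2. An odds ratio of 3 comfortably survives similar uncertainty.

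Ordinary adjustment can easily produce that drop. If small rings were used in, say, 55% of resections and 30% of other repairs, a threefold ring effect would contribute a factor of roughly 1.3, about the whole gap between 2 and 1.5.

I would therefore explain that part of resection's crude association is shared with the other predictors, most likely ring size, while smaller rings remain independently associated with higher gradients, as their smaller orifice would predict. Check this by adding ring size alone to the resection model. If resection itself leads surgeons to choose smaller rings, some of the attenuation is mediation rather than confounding. Report both estimates with intervals, and describe an independent effect of resection as unproven, since a moderate one remains compatible with your data.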